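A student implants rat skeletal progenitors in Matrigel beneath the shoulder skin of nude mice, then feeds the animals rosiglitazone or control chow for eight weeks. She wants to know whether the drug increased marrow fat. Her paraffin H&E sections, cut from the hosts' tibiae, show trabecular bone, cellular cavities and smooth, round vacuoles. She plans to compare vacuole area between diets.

**When can such vacuoles be mistaken for fat?**

Inside a Matrigel graft, leftover gel can resemble adipocytes for weeks, so naming the spaces requires perilipin and a frozen-section lipid stain.

**Could that happen in these sections?**

No. They come from the tibiae, which received no gel or implant. This is native marrow, where such vacuoles are ordinarily adipocytes emptied by processing.

**How should she proceed?**

She should use H&E as planned, excluding vessels and tears, dividing adipocyte area by marrow area at matched sites, and comparing one value per mouse.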